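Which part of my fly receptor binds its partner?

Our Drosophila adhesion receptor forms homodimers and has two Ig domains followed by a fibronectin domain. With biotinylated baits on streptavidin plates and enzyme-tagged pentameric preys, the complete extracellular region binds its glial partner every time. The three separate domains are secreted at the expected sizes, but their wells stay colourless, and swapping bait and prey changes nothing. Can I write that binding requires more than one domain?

For now, you can write only that this assay detected no binding. Swapping orientations does not rule out a false negative: a domain cut from a dimeric receptor can fail both ways and still show roughly intact affinity by surface plasmon resonance (SPR). Nobody knows how frequent that is, and SPR may not always reveal it, but your existing baits let you check.

Immobilise all three, plus the complete region, on streptavidin chips. Use around 150 response units of tag alone as the reference, scaling each capture by construct mass / tag mass. Flow freshly gel-filtered monomeric partner over them at 20 µl/min, from a tenth to ten times the intact KD. Fit reference-subtracted plateaus to R = Rmax × C / (KD + C), where C is partner concentration.

Reproducible, specific, saturable binding with a KD near the intact value puts the main site in that domain, despite the colourless wells. If everything remains negative at higher density with a matched reference, check folding and oligomeric state. That is the time to try neighbouring pairs and forced dimers.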